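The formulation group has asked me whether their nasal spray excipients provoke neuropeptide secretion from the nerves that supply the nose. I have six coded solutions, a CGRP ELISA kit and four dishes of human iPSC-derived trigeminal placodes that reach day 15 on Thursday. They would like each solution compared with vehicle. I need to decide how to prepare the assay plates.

A negative result will only mean something if my neurons can release CGRP. My instinct is to cut out the placodes for a clean preparation, but that would steer them toward a non-peptidergic fate, and all six solutions might pass by default. The flat cells around them apparently preserve CGRP expression, so I must keep those too.

On Thursday I'll take each complete dish to single cells with gentle Accutase treatment. At 200,000 cells/cm², each Matrigel-coated 3.8 cm² well gets 760,000 of the mixture. I'll feed with medium containing N2, vitamin A-free B27, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin, leave out antimitotics, and wait until day 55 at the earliest.

This preparation has little validation behind it, and excipient testing is my own extension. Before opening the coded tubes, I want to see CGRP-positive neurons and a severalfold rise after 24 hours of inflammatory soup. Since forskolin triggers secretion too, every dilution and vehicle must contain the same amount.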